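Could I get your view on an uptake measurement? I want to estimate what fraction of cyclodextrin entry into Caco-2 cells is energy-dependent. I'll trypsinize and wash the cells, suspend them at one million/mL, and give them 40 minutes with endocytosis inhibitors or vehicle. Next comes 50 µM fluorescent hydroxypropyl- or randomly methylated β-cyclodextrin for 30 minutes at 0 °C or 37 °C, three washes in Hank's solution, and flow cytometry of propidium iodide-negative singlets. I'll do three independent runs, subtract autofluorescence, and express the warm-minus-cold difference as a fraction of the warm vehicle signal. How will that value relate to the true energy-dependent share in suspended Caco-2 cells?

Your cytometer reports all cell-associated dye, whether internalized or surface-bound. If there were no energy-dependent uptake, a warm-cold gap could still arise, because chilling also slows passive permeation. However, these cyclodextrins are well over 1 kDa with hydrophilic exteriors and barely cross intact bilayers. Provided the conjugates contain little free dye, you would see two low, similar signals after washing.

Cholesterol extraction could make warm cells leaky, but substantial depletion generally takes millimolar cyclodextrin. Your 50 µM is roughly a hundredfold below usual depletion doses, exposure is brief, and propidium iodide gating removes leaky cells. Damage is unlikely to contribute appreciably.

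Signal could also be hidden if your label is fluorescein, which dims in acidic endosomes. As a rough illustration, twofold quenching would turn a true 90% share into 82%. Rhodamine largely avoids this.

I would expect your value to be a reasonable approximation of the energy-dependent share of cyclodextrin retained at 30 minutes. Passive entry nudges it upward, while residual surface binding and any quenching nudge it downward. Pre-chill the cold cells and keep washes and waiting samples ice-cold. Individual inhibitors may suppress less than cooling does, since each blocks only some routes.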